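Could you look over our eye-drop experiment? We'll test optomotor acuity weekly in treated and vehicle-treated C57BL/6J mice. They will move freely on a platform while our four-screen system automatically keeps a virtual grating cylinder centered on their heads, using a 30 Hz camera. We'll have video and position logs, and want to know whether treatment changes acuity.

Slow the centering before your baseline week. When the cylinder moves too promptly, mice look agitated, and their reactions can keep it moving. Abrupt motion probably startles them, though faulty tracking could be the culprit instead. Averaging softens both and is a workable remedy.

Average recent head positions for the center only, sparing stripe motion and scored angles. With live mice on the platform, increase the window until jerks and shifts stop feeding each other. Twenty frames, two-thirds of a second here, is one option. Keep the shortest effective window throughout both arms.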